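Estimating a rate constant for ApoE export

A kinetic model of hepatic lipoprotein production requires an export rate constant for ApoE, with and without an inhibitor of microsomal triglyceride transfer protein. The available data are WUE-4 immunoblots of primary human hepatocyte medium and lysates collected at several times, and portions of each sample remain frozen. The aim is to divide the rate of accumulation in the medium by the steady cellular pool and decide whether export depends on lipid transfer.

Each band in such a series reflects both the amount of ApoE and how well the antibody recognizes it. ApoE acquires sialic acids on its way out of the cell, and WUE-4 detects these forms poorly even when they are denatured. Raw intensities can thus understate the numerator of the rate constant more than its denominator. Because the inhibitor can increase sialylation, the model may also acquire a false dependence on lipid transfer.

Before fitting, incubate equal, SDS-free portions of every sample with broad-specificity neuraminidase or buffer, initially for one hour at 37°C. Blot each pair together in the linear range, with an enzyme-only control. Digestion is complete when the slower bands collapse and additional enzyme adds no signal.

Express digested signals per whole culture, then calculate k = initial slope of medium ApoE / cellular ApoE. This describes net export unless reuptake and degradation are measured separately. The bias has been characterized only narrowly, so establish its size from the digested-to-mock ratio at each time point.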